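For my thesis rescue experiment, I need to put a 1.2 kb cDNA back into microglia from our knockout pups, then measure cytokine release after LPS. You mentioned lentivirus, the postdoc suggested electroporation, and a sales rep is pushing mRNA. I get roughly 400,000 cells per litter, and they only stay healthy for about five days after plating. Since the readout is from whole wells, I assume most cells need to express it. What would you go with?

I'd pilot single-stranded AAV-DJ with a CBh promoter, keeping modified mRNA as the fallback. Your cDNA fits easily, and in serum-grown neonatal microglia this standard capsid can give low, even expression within two days with little inflammatory activation. Lentivirus takes three to four of your five days, while electroporation can kill too much of a small prep.

- On day zero, plate 20,000 cells per well in a 96-well plate, giving about 20 wells per litter.
- On day one, add 50,000 vector genomes per cell.
- On day three, add 10 to 100 ng/mL LPS. Collect at six hours for TNF, or up to 24 hours for IL-6. IL-1β release usually needs a second signal such as ATP.

Results with AAV-DJ vary between labs, so first test a GFP vector on wild-type cells at that dose and threefold either side. Check the percentage positive, survival and cytokines with and without LPS, then confirm your protein in knockout cells.

Compare untreated knockout, knockout with GFP and knockout with rescue construct, each with and without LPS. Triplicates use 18 wells, leaving two for staining. Run GFP-expressing wild-type cells alongside to define full rescue, normalize to cell counts, and repeat with at least three litters.

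You may not need nearly every cell positive. If the knockout reduces cytokine release, 50% should give a clear partial rescue. Coverage matters more if your gene suppresses release, because uncorrected cells keep overproducing.

If AAV falls short, mRNA expresses within hours, often reaches half or more of primary microglia, and wastes few cells, but transfection itself can alter cytokine release. Order capped (Cap 1), polyadenylated RNA with full N1-methylpseudouridine substitution and double-stranded RNA removed, plus matching GFP RNA. On day two, transfect roughly 50 ng (pilot 25, 50 and 100) with 0.15 µL Lipofectamine MessengerMAX per well. Change the medium after four hours and add LPS 16 to 24 hours later. Confirm that your protein lasts through the stimulation, since GFP may outlive it. If it fades early, add LPS six to eight hours after transfection.

If neither works, try lentivirus on the mixed glial culture about a week before harvesting microglia, so expression builds before your five days start.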